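A dental researcher would reasonably expect a richer mineral solution to rebuild enamel better. In practice, strong supersaturation can leave a disordered crust even over a peptide coating capable of guiding aligned crystals. Mineral probably drops out of solution faster than the surface can organise it.

A protein chemist might likewise expect thorough reduction to improve the tethering of an antibody fragment to a lipid vesicle. But besides uncovering the intended sulfur, it probably breaks an internal sulfur bridge, and multiply tethered protein replaces the singly tethered form.

Both procedures achieve ample conversion at the expense of the right structure.

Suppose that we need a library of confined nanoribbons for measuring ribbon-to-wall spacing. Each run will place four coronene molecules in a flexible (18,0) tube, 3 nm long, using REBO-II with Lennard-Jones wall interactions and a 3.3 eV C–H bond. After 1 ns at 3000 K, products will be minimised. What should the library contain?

Dropping the bond energy so far below its standard 4.53 eV is our equivalent of the rich solution or thorough reduction. Edge hydrogen, like the sulfur bridge, belongs in the finished product, and without it carbon sheets curl. Expect cages and partial inner tubes, whose wall spacings would be wrongly recorded as those of ribbons.

Fusion and capped edges coexist only at about 3.7–4.0 eV, so build the library as follows.

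1. Start from standard REBO-II and raise the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, giving about 3.8 eV.
2. Leave released hydrogen in the cell to rebind.
3. Run β from 1.50 to 1.57 in steps of 0.01.
4. Among products with many hexagons, favour those averaging 0.6–0.8 Å from their best-fit plane.
5. Inspect each structure before admitting it, looking for capped edges and about 0.26–0.31 bound hydrogens per guest carbon.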